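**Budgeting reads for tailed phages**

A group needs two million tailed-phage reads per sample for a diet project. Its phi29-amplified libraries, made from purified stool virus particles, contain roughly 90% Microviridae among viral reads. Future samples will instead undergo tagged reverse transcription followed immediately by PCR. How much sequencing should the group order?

Budget for continued Microviridae dominance. Dropping phi29 might seem to free most reads, but this direct form of single-primer amplification recovers single-stranded DNA viruses even without second-strand synthesis.

Divide the target by the fraction remaining. At 90% Microviridae, you need at least 2 million / 0.10, or 20 million viral reads. At 95%, you need 40 million. Add allowances for other viruses and nonviral reads.

Evidence is limited and laboratories disagree, so pilot several extracts both ways before ordering. Matching shares would guide the budget without establishing true abundance, since both methods may share a bias.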